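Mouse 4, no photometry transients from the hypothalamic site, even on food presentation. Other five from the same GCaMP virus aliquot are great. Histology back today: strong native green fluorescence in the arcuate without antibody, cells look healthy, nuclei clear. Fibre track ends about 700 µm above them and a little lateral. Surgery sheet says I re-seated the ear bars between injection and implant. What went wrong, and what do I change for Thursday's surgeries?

The fibre missed. Photometry collects mostly within a few hundred microns of the tip, so your healthy, expressing cells were out of range. Re-seating the ear bars probably shifted or tilted the head, invalidating your zero.

For Thursday:

- Check that the head is rigid before drilling. If it moves, re-level both axes to within 50 µm and re-zero on bregma with the fibre tip.
- Aim 100 to 200 µm above the injection, using the same depth reference for both.
- Check that the fibre is long enough, since a ferrule hitting the skull also leaves you shallow.
- Lower slowly, and let the cement set fully before releasing the holder.

Exclude mouse 4 as a misplacement, and keep the coordinates that worked in the other five.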